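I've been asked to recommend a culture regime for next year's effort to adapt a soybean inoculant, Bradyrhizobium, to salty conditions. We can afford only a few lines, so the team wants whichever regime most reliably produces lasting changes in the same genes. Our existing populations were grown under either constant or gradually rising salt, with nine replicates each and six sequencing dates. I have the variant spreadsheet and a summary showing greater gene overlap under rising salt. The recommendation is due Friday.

My recommendation depends on what went into that overlap. If the summary pools every gene ever hit, it includes mutations observed on a single date, which are weak evidence of the lasting changes we want.

Suppose two lines share six of eighteen persistently mutated genes. Their Jaccard index, intersection over union, is one third. Give each three private passing hits and it becomes 6/24, or one quarter, with nothing lasting altered. Constant salt could be losing for that reason alone. A frequency cutoff won't catch a brief excursion above it, and subtracting a near-zero chance expectation won't restore the score. I need the ranking with and without those mutations.

1. I'll clear out ancestral, synonymous and low-frequency variants.
2. I'll tally dates for each exact mutation within each line. Grouping by gene first would let different one-off hits masquerade as persistence.
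3. I'll assemble an inclusive gene set and one based on mutations with at least two detections, whether or not they fixed.
4. I'll see whether transient-only gene counts follow regime, read depth or sequencing run.
5. For each version, I'll subtract mean pairwise similarity under constant salt from that under rising salt. I'll permute line labels for the P value, since each line contributes to several pairs.
6. I'll repeat this with abundant last-date arrivals put back, as they had no opportunity to reappear.

Friday's memo will show both effect sizes and base the choice on the persistent sets. If rising salt keeps its lead, I can recommend it for repeatability. If the lead fades and constant salt has more transient-only genes, those probably created it, and cost and measured growth should guide us. That would not prove the regimes equivalent.

Six dates may miss some real adaptation, and hitchhikers or mapping errors can recur, so salt tolerance still needs its own assay.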